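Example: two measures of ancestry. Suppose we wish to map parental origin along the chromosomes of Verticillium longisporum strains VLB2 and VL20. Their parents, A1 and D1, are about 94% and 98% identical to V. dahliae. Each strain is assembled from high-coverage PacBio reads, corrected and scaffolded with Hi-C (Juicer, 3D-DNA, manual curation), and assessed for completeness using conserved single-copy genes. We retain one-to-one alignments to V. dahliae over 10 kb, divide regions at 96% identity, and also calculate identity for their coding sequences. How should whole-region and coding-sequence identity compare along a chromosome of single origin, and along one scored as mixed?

Let's draw two tracks along a chromosome. Whole-region identity should sit near 94% for A1 DNA and 98% for D1 DNA. Coding sequence shares the ancestry of its surroundings, but purifying selection slows its divergence, so its track should usually lie higher, with more room to rise in A1.

Could the assembler join the two parents and give us a false mosaic? Both tracks would switch at such a join, so their agreement cannot exclude it. However, the stated identities imply that the parents differ by at least about 4%, or roughly 400 positions per 10 kb. High-coverage, corrected long reads should separate them well, and Hi-C checks the joins. An occasional error in a long repeat or homogenised tract is possible, but widespread false mosaicism is unlikely. We can check any important junction with spanning reads and by comparing the two strains.

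We should also consider the one-to-one filter, because two parental copies can compete for one V. dahliae locus. Applied strictly across the whole hybrid assembly, it can favour D1 and leave A1 regions unassigned. That would show up as missing coverage, which we could recover by filtering chromosomes separately or allowing two copies per reference locus. It would not change how coding and whole-region identity compare within the retained regions.

Along a chromosome of single origin, then, we expect two roughly level tracks, with whole-region identity near 94% or 98% and coding identity somewhat higher. Along a mixed chromosome, both should step up or down together at the same boundaries, with a smaller step in coding identity, most plausibly marking real exchanges between the parental genomes. We should keep the 96% cutoff for whole regions only, since conserved A1 genes can exceed it without any change in ancestry.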